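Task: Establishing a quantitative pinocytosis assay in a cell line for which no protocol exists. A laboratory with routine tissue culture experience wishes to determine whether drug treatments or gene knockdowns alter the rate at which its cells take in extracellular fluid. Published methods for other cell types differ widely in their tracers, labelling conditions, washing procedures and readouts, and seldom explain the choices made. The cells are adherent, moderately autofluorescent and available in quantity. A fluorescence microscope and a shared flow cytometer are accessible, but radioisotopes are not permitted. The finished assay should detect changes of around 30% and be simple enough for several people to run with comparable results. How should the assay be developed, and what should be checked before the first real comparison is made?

Build the assay around flow cytometry of 10 kDa Alexa 647 dextran, which is insensitive to endosomal pH and avoids most autofluorescence. Use 70 kDa instead if macropinocytosis is the main interest.

1. Seed 12-well plates to reach about 70% confluence, and standardise the feeding schedule.
2. Test 0.5, 1 and 2 mg/mL for 1, 3, 5, 10 and 20 minutes in prewarmed medium, timing short pulses individually. Choose an early, approximately linear point giving at least five times background, raising concentration rather than time if needed. Some cells return fluid within minutes, so a treatment slowing both entry and exit can look inactive in longer pulses.
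3. Wash four times with ice-cold PBS, detach briefly and keep cells cold. Record the median of 10,000 live single cells, subtracting a control labelled on ice.
4. Confirm fluid-phase behaviour. Signal should be proportional to concentration and unaffected by tenfold excess unlabelled dextran, and microscopy should show internal puncta. If dextran binds, try Lucifer yellow.
5. Measure efflux in your line by loading for about 2 hours, washing and chasing, sampling densely over the first 5 minutes. If loss is fast, use a pulse of about 1 minute. Repeat the chase with treatment before accepting a null result.
6. Check that cold strongly suppresses uptake and that signal is stable over the expected wait for the cytometer.
7. Have each operator run triplicates on three days, aiming for replicate variation below 10%. Include blinded samples given 70% of the tracer concentration, which directly tests whether a 30% change is detectable.

For real comparisons, use one dextran lot, check the cytometer with beads and normalise to same-day controls across at least three independent experiments. Watch cell size, since larger cells take up more.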